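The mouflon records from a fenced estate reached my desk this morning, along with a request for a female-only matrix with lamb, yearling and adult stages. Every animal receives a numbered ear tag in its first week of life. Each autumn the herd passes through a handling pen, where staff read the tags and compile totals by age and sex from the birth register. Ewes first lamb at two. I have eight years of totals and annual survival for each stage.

Composition counts usually come from people judging age by sight at a distance. Under those conditions, yearlings of both sexes can be entered as ewes, lowering lambs per ewe by an unknown amount. With such data I would pool all yearlings into the denominator and count yearling females twice in the model to rebuild it.

Here, though, every age comes from a tag fitted in the first week and read in the pen. A yearling's appearance has no bearing on its category, so the adult ewe total contains only adults. The ordinary calculation is right.

For each autumn I'll take R = lambs / adult ewes. Female lambs are 0.5 × R × A, where A is the number of adult females at that census.

With yearling survival SY, adult survival SA and next autumn's R, the top row is [0, 0.5 × R × SY, 0.5 × R × SA]. Current yearlings contribute because they will be adults by then, while current lambs contribute nothing. I'll confirm that R × A reproduces a registered lamb total, then run the projection.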